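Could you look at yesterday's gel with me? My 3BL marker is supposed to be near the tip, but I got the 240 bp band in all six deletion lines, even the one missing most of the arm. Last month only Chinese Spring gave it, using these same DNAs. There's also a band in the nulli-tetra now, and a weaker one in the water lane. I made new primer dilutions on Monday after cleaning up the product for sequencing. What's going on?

This is almost certainly carryover of your own 240 bp product, most likely into Monday's primer dilutions. The band in the water lane shows contamination, and handling concentrated product just beforehand gives it an easy route through the pipette, gloves or water. Disregard yesterday's gel. Last month's result still fits a marker near the tip of 3BL.

Throw out those dilutions, the water and any reagent aliquots opened since Monday. Wipe the bench, racks and pipette shafts with fresh 10% bleach, leave it ten minutes, then rinse with water, since ethanol won't destroy DNA. Make new dilutions with filter tips and pipettes that haven't handled PCR product.

Before repeating the panel, run three water controls, the nulli-tetra and Chinese Spring at your usual cycle number, adding Chinese Spring last. If only Chinese Spring amplifies, carry on. If the waters still amplify with otherwise fresh reagents, the primer stocks were probably contaminated on Monday too, so reorder them. If the waters are clean but the nulli-tetra amplifies, product has reached your DNA tubes, and you need untouched stocks or new extractions.

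From now on, keep product cleanup and gel loading on a separate bench with their own pipettes, and freeze primers in small aliquots so that an accident costs you only one tube.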